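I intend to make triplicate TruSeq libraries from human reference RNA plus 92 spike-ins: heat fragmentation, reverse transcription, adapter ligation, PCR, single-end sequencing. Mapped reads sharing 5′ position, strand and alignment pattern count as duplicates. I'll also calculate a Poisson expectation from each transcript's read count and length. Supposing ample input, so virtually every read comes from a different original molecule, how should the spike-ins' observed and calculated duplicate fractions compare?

A spike-in molecule first sits in hot buffer containing divalent cations, where its backbone breaks. Heating removes much of its structure, but its bonds are not all equally labile, so identical molecules tend to break at some of the same places. After cooling, each fragment meets random hexamers, which anneal and are extended with strongly sequence-dependent efficiency. Second-strand synthesis, end repair, ligation and cleanup further select which ends survive, and positions near the transcript ends are unevenly available. By the time it is sequenced, the molecule is still an independent original, but its read start is far from uniformly chosen.

A Poisson calculation using only count and length assumes uniformity. With N reads and L available starts, counting strands appropriately, the mean occupancy is λ = N/L and the expected duplicate fraction is 1 − (1 − exp(−λ))/λ. Unequal start probabilities always raise the expected number of coincidences. At low coverage, the increase is approximately a factor of one plus the squared coefficient of variation of those probabilities. A standard deviation merely equal to the mean therefore doubles duplication, and that much unevenness is realistic for random-primed libraries. Heat cleavage alone might contribute modestly, but together with priming the effect is substantial.

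PCR copying could add duplicates, but the assumption that virtually every read has its own original molecule excludes it as a meaningful contributor. Ample input does nothing to remove site preferences, and single-end reads lack a second endpoint to distinguish fragments sharing a start.

The observed duplicate fractions should therefore lie systematically above the calculated ones, while both rise with reads per base. The absolute gap should be greatest at intermediate coverage, since both approach zero for rare spike-ins and one for saturated ones. The excess should not be read as PCR duplication or removed before quantification. The same start hotspots should recur across the independent libraries, so start frequencies from the other replicates would give a better expectation, and unique molecular identifiers would distinguish true copies directly.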